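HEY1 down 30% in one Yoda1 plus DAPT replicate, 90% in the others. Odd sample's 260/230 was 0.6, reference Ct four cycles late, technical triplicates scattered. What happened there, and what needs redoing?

Most likely that RNA prep was poor, and the 30% is an unreliable measurement. A 260/230 of 0.6 suggests guanidine or phenol carryover, very little RNA, or both. A reference four cycles late means roughly sixteenfold less amplifiable template, which would push HEY1 towards the detection limit and scatter the triplicates. Only that sample needs redoing for now, starting from the RNA.

The quickest check is to run the reference on its cDNA neat and diluted 1:5, beside a good sample. The dilution should cost about 2.3 cycles. A much smaller shift, or an earlier Ct, means PCR inhibition. A normal shift points to low input, inhibited reverse transcription or, less likely, degradation. Measure the RNA by Qubit too, because phenol can inflate the NanoDrop concentration, and check integrity if you have a TapeStation or Bioanalyzer.

If there is enough intact RNA, put it through a cleanup column with an extra ethanol-based wash and a dry spin. Alternatively, precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen, then wash twice with 75% ethanol. Repeat the reverse transcription alongside that replicate's matched controls at equal input, and run them on one plate. Accept the result if the reference is within about a cycle of the others and the triplicates agree within about 0.3 to 0.5 cycles.

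If the RNA is scarce or degraded, repeat that biological replicate with its own vehicle and Yoda1 controls. Record the exclusion on quality grounds, and apply the same criteria to every sample. Should clean RNA still give 30%, keep the value and check the DAPT addition and how strongly Yoda1 induced HEY1 in that replicate, since weak induction leaves little to inhibit.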